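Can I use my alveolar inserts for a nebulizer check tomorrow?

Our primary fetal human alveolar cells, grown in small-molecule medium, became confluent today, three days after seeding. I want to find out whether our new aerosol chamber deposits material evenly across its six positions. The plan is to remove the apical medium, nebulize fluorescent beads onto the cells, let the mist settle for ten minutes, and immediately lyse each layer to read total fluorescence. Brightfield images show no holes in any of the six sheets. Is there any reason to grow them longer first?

No, they are ready for this job. Longer growth matters when you want these cells to develop into a mature epithelium with plenty of type II cells. That population expands after confluence, and moving to continuous air culture straight away yields less of it. For that purpose you would keep the inserts submerged for 7–14 days and follow with 7–14 days at the air interface.

You are lysing the layers minutes after uncovering them, so there is no later development to compromise. Your readout is also simply how many beads landed, which depends on the chamber and does not require type II cells. An intact sheet is enough.

Remove the apical liquid in the same way from every insert and run the exposure as planned. Do not rinse before lysis, or you will lose deposited beads. Subtract the signal from an unexposed cell lysate, then divide each position's value by the mean of all six. Repeat the run with fresh inserts to tell a consistent position effect from random scatter.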